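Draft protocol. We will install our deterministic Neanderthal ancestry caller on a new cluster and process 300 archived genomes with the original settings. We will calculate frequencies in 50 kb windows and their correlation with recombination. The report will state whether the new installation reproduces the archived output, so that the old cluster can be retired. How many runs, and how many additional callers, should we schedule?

Comments. Variation between runs is the obvious worry, but this caller is deterministic.

The fine-scale correlation is more interesting, because a score that also responds to an incidental trait favours cases rich in that trait. Callers find long tracts more easily, which probably explains why some Neanderthal maps show extra ancestry where recombination is low. Different callers also agree well only above several megabases.

That bias may well be present here. To mislead us, though, it would have to differ between the things compared, or be read as biology. We are only asking whether identical inputs give identical outputs, and a correct installation will reproduce the errors too. One run is enough, with no additional callers.

1. Verify the input checksums, software version and settings.
2. Process the 300 genomes once.
3. Compare the calls, window frequencies and correlation with the archive.
4. Sign off if they match within rounding error.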